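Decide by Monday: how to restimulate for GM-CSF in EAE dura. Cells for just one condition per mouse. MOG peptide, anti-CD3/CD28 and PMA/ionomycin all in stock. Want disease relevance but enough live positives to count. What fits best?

Use PMA/ionomycin. With one small sample per mouse, it gives you the best chance of enough GM-CSF+ cells to count, and it is the usual readout in EAE. It measures the capacity of the T cells that reached the dura, so you won't be able to call them MOG-specific. MOG peptide would allow that, but it triggers only a fraction of the cells and depends on local antigen-presenting cells. Anti-CD3/CD28 generally gives a weaker signal without adding specificity.

Stimulate the dura intact and digest afterwards, since its cells can survive stimulation poorly once dissociated. Submerge each dura in complete medium with 20 ng/mL PMA, 1 µg/mL ionomycin and 5 µg/mL brefeldin A for four hours. Then digest for 30 minutes at 37°C with 2.5 mg/mL collagenase D and 125 µg/mL DNase I, keeping brefeldin present because its block is reversible. Add back cells spun from the stimulation medium, filter and wash well.

Stain with a fixable viability dye, CD45, CD11b, TCR beta, CD4, CD44, GM-CSF, IL-17A and interferon gamma. Put GM-CSF on a bright fluorophore such as PE, and stain CD4 after permeabilization because PMA lowers it at the surface. Add counting beads so you can report positives per dura as well as percentages.

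For disease relevance, run unstimulated, MOG and PMA/ionomycin wells on spinal cord or spleen suspensions from the same mice, where cells are more plentiful. That provides supporting evidence of specificity without using any dura. Set gates with those controls and, ideally, an unstimulated dura from a spare animal.

If you can, try a few mice at the intended disease stage before Monday. The gain from intact stimulation is uncertain, so compare live GM-CSF+ counts against duras digested first. Aim for around 100 positive events each, which gives roughly 10% counting error. If you get fewer than about 30, pool pairs within a group and treat each pool as one replicate.

I'd switch to MOG only if your central claim is that the dural cells themselves recognize it. In that case, assuming MOG35-55 immunization, use 20 µg/mL peptide on intact dura from perfused mice for six hours, adding brefeldin A after the first hour, and include a no-peptide control. If you digest first, add about 100,000 congenic or dye-labeled naive splenocytes to present the peptide.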